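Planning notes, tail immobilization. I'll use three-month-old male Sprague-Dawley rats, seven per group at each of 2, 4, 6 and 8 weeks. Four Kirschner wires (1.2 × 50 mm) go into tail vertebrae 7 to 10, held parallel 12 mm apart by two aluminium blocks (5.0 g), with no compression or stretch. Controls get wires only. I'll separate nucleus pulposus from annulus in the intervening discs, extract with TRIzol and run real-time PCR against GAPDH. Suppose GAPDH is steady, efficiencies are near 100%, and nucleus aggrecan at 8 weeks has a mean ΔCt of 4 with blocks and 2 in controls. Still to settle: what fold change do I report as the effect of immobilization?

I'll report a fold change of 0.25, meaning that nucleus pulposus aggrecan mRNA at 8 weeks is fourfold lower, or down 75%, with immobilization compared with wires alone.

Taking ΔCt as aggrecan minus GAPDH, ΔΔCt is 4 − 2 = 2, and 2^(−2) = 0.25. The higher ΔCt means less transcript. Efficiencies near 100% justify using a doubling per cycle, and steady GAPDH means the shift belongs to aggrecan.

The wires could themselves affect nearby discs through surgical injury and inflammation, but both groups have the same wires in the same vertebrae for the same time. That shared effect is already in the baseline, as is ageing. What differs is the blocks, which hold the segments still without imposed compression or stretch, so the 8-week wire-only group is the right calibrator.

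I'll treat each rat as one replicate, seven per group, calculate the confidence interval on the ΔCt difference and convert its limits to fold changes. The annulus and the earlier time points will each be compared with their own matched controls.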